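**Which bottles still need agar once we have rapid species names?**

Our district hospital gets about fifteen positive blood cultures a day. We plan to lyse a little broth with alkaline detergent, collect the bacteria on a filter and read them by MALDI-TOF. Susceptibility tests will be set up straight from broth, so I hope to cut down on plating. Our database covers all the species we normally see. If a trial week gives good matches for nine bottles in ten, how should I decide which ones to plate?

**Best answer:** Most people would plate only the bottles that still have no name after a repeat spot with formic acid. That delays the cultures you most need, and a good overall rate hides failures in particular species. In BacT/ALERT broth lysed with Brij 97/CAPS, filtered and read by Vitek MS, *Cutibacterium acnes* goes unidentified even with formic acid. *Neisseria meningitidis* often does too in seeded bottles. Both are identified from colonies, so database coverage won't protect you.

Results differ between labs, and with another setup you should assume neither success nor failure. Seed a few bottles containing blood with each species and compare direct and colony identification, handling meningococci in a biosafety cabinet. Expect the colonies to identify, and rely on them for any species the filter preparation misses.

For routine work, plate untreated broth from all fifteen bottles as you start the lysis, including anaerobic plates. Report the rapid names you get, mark the rest unresolved, and read their colonies on the same instrument 18–48 hours later, allowing longer for *C. acnes*.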